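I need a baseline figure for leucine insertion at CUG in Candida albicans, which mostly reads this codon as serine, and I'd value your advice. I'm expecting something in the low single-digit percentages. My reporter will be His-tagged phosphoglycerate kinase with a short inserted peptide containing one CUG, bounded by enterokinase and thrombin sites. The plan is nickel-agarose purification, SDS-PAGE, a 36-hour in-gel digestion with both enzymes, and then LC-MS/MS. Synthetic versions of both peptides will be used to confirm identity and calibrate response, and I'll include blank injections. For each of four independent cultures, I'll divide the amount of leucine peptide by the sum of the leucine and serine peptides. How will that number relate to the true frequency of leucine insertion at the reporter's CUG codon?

Let's walk both versions of the protein through the procedure and look for anything that treats them differently. Nickel agarose binds their shared tag, and SDS-PAGE won't separate proteins differing by one residue. Both enzymes cut at shared flanking sites, so incomplete digestion should mainly cost us signal from both. Selective loss through misfolding is also unlikely when the variable residue sits in an inserted peptide.

After digestion, the leucine peptide is somewhat more hydrophobic, so it could stick more to gel, tubes or tips over 36 hours. To turn a true 3% into 1.5%, we would have to recover it only half as well as its partner. For short, otherwise identical peptides, a modest difference is more likely. The standards correct for unequal ionisation, and taking a known mixture through a mock digest would cover recovery too. The blanks address column carryover.

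Could ordinary translation errors supply the leucine peak? These run at roughly 0.001–0.1% per codon, with any particular substitution accounting for only part of that. Against a few percent, even the upper end is a small contribution. Other substitutions generally differ in mass, and any leucine actually inserted at this CUG belongs in our measurement anyway.

So we should expect the calibrated leucine fraction to be a good estimate of the true insertion frequency, probably in the low single digits, with no large bias in either direction. We can report the mean and spread of the four cultures as the baseline for this codon under these growth conditions.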